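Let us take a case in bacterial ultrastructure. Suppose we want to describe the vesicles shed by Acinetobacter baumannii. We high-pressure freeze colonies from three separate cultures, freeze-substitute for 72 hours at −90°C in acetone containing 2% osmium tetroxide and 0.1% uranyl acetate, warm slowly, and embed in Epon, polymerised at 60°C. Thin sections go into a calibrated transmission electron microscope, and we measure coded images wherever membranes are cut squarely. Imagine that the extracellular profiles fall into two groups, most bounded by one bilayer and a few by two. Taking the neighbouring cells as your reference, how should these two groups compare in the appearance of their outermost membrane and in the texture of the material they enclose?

What each vesicle carries depends on where it leaves the cell. An outer-membrane bleb takes periplasm and leaves the inner membrane behind. A vesicle involving both membranes, whether formed by protrusion or after lysis, can also carry cytoplasm. Freezing colonies directly preserves both without the losses and deformation of pelleting and filtration.

Could processing create the second bilayer? Acetone can extract lipid, and resin and sectioning can shrink or compress profiles. However, high-pressure freezing immobilises the structures, uranyl acetate and osmium stabilise them during substitution and warming, and Epon is cured only after fixation. The likely distortions are modest changes in size and spacing. Producing a second closed bilayer around distinct contents would require major rearrangement, which should also damage the neighbouring envelopes. If those are intact, this explanation is unlikely.

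Sectioning can also make a cell tip or a cup-shaped vesicle look like a free double-membrane vesicle. Because that group is small, a few such profiles could affect its frequency. Cell tips are usually cut obliquely, though, so your requirement for squarely cut membranes excludes many, and adjacent sections can resolve the remainder.

I would expect the outermost membrane to look alike in both groups, matching the cells' outer membrane in thickness and staining, including any surface fringe. Single-bilayer vesicles should contain relatively smooth, fine material resembling periplasm. Double-bilayer vesicles should have a periplasm-like gap, an inner bilayer resembling the cytoplasmic membrane, and a more granular, often denser core resembling cytoplasm. That pattern supports outer-membrane and outer-inner-membrane vesicles, respectively.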